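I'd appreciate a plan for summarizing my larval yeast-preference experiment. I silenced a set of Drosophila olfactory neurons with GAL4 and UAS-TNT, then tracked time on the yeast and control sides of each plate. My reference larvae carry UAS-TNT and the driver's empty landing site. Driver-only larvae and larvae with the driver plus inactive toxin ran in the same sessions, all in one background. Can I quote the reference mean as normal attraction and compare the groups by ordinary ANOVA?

Yes, you can do both. Quoting a control as normal becomes risky when that control expresses inactive toxin, because expression alone can weaken behavior and give an intermediate score. Your reference larvae have an empty landing site, so they have no GAL4 to drive the toxin. They already provide the baseline you want.

1. Compute (time on yeast − time on control)/total time, and keep one average per plate.
2. Plot those values for all four genotypes. Give the reference mean and its confidence interval as normal attraction, with no adjustment.
3. Run the ANOVA after the usual checks on spread and residuals, and obtain Tukey intervals for the pairwise differences.
4. Report reference minus active toxin as the total deficit. Inactive minus active toxin is the part attributable to synaptic block, assuming comparable expression, while reference minus inactive toxin is any loss that occurs without cleavage.
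5. Use the driver-only comparison to show whether GAL4 itself has an effect.

You can complete all of this with the plates you have already recorded.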